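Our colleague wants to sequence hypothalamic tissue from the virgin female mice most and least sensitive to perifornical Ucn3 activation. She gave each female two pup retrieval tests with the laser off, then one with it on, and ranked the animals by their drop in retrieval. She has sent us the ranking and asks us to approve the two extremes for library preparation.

Most people would take the smallest drops as the resistant group. However, even one unstimulated pup encounter can establish parenting that this stimulation no longer overrides, so susceptible females may be mislabelled. Reanalysis cannot undo that experience. Before sequencing, test fresh, pup-naive females with laser ON, OFF, ON, alongside identically treated fluorophore controls, expecting the deficit mainly in session three. Rank by OFF minus second ON, subtracting the controls' mean difference. This score is unvalidated, so first check that it varies more among stimulated females than controls and agrees with latency changes.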